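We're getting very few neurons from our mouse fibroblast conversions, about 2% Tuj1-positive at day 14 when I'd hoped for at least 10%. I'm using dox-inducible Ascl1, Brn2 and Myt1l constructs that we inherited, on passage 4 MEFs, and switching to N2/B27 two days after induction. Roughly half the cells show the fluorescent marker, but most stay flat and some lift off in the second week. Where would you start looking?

I'd start with Ascl1 expression, since conversion needs high levels and your marker may report only one construct. Stain for all three factors after 48 hours of dox, alongside an uninduced well.

If few nuclei are strongly positive, check that rtTA is being delivered, make fresh virus if you're transducing, and replace dox at 2 µg/ml every two days. Sequence the inherited plasmids too. If three separate vectors each reach half the cells, as few as one in eight may get the full set.

If expression is good, suspect the MEFs. They can be senescing by passage 4, which would fit the flat cells. Compare them with passage 1 or 2 cells from E13.5 embryos.

The lifting may also be costing you neurons, which detach easily. Stain for Tuj1 on days 7 and 14, and if the number per well falls, use Matrigel, gentle half medium changes, and BDNF and NT-3 at 10 ng/ml each. Replating onto mouse glia around day 7 is the fallback. Your N2/B27 timing is fine.

If none of this helps, try a published construct carrying all three factors. Also check your denominator, because papers often report neurons per cell plated, and proliferating fibroblasts can make the percentage at day 14 look much worse.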